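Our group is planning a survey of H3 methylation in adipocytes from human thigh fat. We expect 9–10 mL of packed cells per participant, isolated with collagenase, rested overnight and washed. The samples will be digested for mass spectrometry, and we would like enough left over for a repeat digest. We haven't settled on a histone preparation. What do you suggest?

When the thing you want is a tiny part of a limited sample, the instinct is to isolate its compartment first. But every discarded fraction may take some target with it, and a selective extraction can sometimes provide enough purity unaided.

In your case the compartment is the nucleus, and the selective agent is acid, which dissolves histones while precipitating most nonbasic proteins. Preparing adipocyte nuclei first can sacrifice half or more of the yield, and your repeat digest with it. That estimate rests on little evidence, and the cause hasn't been identified.

I suggest extracting the cells whole. Drain the medium and add 0.33 M sulfuric acid. No ratio is established, so begin with one packed-cell volume. Give five Dounce strokes at once, spin at 250 × g for 10 minutes, and draw off the oil. Transfer the pellet and aqueous layer together to a clean tube and rotate for 2 hours at 4°C. Spin cold at 100,000 × g for an hour, then precipitate the supernatant with 25% trichloroacetic acid. Each participant should yield 80–140 µg of protein, about 60–70% of it histone, without any nuclear isolation.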